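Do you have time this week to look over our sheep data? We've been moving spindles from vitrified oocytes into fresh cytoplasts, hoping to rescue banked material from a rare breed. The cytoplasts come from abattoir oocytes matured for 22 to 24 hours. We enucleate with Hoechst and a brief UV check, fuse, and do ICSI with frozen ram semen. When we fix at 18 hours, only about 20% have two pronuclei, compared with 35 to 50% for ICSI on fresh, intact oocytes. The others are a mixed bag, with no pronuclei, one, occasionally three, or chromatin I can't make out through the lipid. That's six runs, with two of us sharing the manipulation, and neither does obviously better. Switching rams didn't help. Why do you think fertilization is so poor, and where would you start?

From your summary, my best bet is poor activation, a known weakness of sheep ICSI, compounded by vitrification damage to the karyoplast. Premature activation during fusion comes next.

1. Compare fresh and vitrified spindles in fresh cytoplasts, alongside intact ICSI controls. If both transfer groups do badly, suspect the procedure. If only vitrified spindles do, allow two hours of recovery after warming.
2. Give half of each group 5 µM ionomycin for five minutes after ICSI. Skip 6-DMAP, which blocks second polar body extrusion.
3. Leave some reconstructs uninjected. If they form pronuclei, try calcium-free fusion medium. Failing that, try ICSI immediately before spindle exchange, so sperm is present when meiosis resumes. That's a mouse approach whose benefit varies between labs and may not extend to sheep, so compare both orders.
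4. Clear the lipid in 3:1 ethanol and acetic acid, then stain with orcein. Metaphase with condensed sperm suggests failed activation, while three pronuclei suggest polar body retention.

Use vitrified abattoir oocytes until this works.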